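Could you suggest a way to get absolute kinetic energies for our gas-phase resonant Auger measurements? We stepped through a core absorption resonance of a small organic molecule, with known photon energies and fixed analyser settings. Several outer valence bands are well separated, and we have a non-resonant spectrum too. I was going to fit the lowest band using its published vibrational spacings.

Let stability of shape decide which band you use. The core-excited molecule moves before decaying and may activate new modes, so a fit with the usual spacings can label the wrong peak as the origin. Aligning leading edges is unreliable too.

Begin by calibrating the non-resonant spectrum, where the adiabatic origin is safe. Bring the spectra to a common resolution and lay every isolated one-hole band over its non-resonant counterpart at each photon energy, adjusting only height and offset.

Now make the decision that matters most: take the least changed band that retains a measurable peak, even if the lowest band is better documented. Give this peak the binding energy of the same feature off resonance, BE_ref. Measure its kinetic energy, KE_ref, in each spectrum and add Δ = (hν − BE_ref) − KE_ref throughout.

Finally, plot Δ against photon energy. If it traces the absorption profile, your reference is probably moving. Should every band deform, rely on a calibrant gas or off-resonance spectra with identical analyser settings.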